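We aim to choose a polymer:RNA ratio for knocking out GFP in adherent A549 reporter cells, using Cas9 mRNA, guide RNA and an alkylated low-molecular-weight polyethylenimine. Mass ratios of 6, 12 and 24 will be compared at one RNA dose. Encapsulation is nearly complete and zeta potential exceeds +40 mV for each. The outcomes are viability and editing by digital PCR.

We will size every preparation after its actual complexation time before predicting viability. Despite its encapsulation and charge, ratio 6 could aggregate and be both the most toxic and the most active, probably through settling. Any micron-sized preparation will be remixed from fresh components at pH 5.4 and unchanged composition, with buffer-only and polymer-only controls. Reduced size with restored viability will implicate aggregation, though it cannot prove the mechanism. Editing will decide among dispersed, well-tolerated preparations, with higher ratios tried first because acidic mixing can lower editing.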